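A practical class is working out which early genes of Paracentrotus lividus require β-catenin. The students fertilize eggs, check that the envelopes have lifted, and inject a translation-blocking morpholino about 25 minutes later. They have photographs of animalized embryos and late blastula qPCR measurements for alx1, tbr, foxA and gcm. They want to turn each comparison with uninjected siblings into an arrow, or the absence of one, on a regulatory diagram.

Start with what produces each measurement. A gene responds to β-catenin protein, whereas the morpholino stops only new synthesis. Assuming a complete block:

Protein available = protein in the egg + protein made before the block − protein degraded.

Fertilization triggers a burst of translation, so the second term is already important when these students inject. That protein probably persists longest in the skeletogenic micromeres.

Now consider demand. In this species, about 20 minutes of production activates skeletogenic genes at roughly control qPCR levels. Non-skeletogenic mesoderm takes about 6 hours, and endoderm about 8. A block at 25 minutes should therefore spare alx1 and tbr while lowering gcm and foxA, although all four depend on β-catenin. The embryos become animalized either way, so the photographs cannot expose the problem.

The remedy follows from the equation: bring the second term as close to zero as possible.

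1. Inject unfertilized eggs, then fertilize them. This is the decisive change.
2. From the same batch, keep uninjected controls and siblings blocked about 20 minutes after fertilization.
3. Sample at about 10 and 15 hours to separate activation from maintenance.
4. Measure all four genes against controls. In the later block, foxA and gcm should fall more than twofold, confirming that the morpholino works.
5. Stain for tbr by in situ hybridization. After the later block, expect fewer, patchy cells that stay in the epithelium, a defect bulk qPCR can miss.
6. Draw an arrow, possibly indirect, for any gene lost after egg injection. If the later block spares it, note that brief production suffices.

These timings rest on lightly replicated photorelease work with a twofold threshold, so modest reductions remain possible. Their application to direct injection is an inference, which the sibling groups will check. They describe production, and nuclear activity may last longer.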